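Surface biotinylation is meant to tell you how much of a protein reaches the outside of a cell, by tagging its exposed lysines. Mouse TMC1 can get there and still label faintly, probably because its lysines lie against the membrane or are tied up with neighbouring charges.

Thioflavin T is meant to report amyloid fibrils by glowing when it settles into their grooves. Grow the fibrils with a non-ionic amphipol polymer and it barely responds, possibly because they are coated. Both methods count only what they can reach.

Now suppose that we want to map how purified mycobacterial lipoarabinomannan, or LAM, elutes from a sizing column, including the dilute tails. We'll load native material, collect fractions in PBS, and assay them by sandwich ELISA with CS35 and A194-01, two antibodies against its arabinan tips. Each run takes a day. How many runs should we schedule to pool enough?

Before booking anything, ask how many tips the antibodies can reach. The tips are our lysines, or our grooves, and many carry succinate esters. Dilute fractions may therefore look empty, and we'd spend days collecting more of something we already had.

Removing esters with mild alkali lets LAM saturate this sandwich at about eight- to tenfold lower concentration, probably through unmasking. Anchor lipids come off too, which spoils adsorption to plastic but leaves antibody capture with no net loss.

So schedule one pilot run. After separation, treat part of each fraction, and the standard, with 0.25 N sodium hydroxide, trying two hours at 37 °C. Neutralise and desalt. Since the known gain describes saturation, measure the detection limit separately, from the blank mean plus three standard deviations, and let that set the number of runs.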